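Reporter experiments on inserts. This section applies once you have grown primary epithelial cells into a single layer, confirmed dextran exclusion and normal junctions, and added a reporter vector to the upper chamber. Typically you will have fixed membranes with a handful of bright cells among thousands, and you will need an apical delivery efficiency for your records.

Establish whether each bright cell belongs to the monolayer before counting it.

1. Acquire full-height confocal stacks, because barrier tests miss unpolarized cells perched on top.
2. View each positive from the side. Integrated cells join the junctional belt, whereas overlying cells sit above it, so counting just the uppermost cells misleads.
3. Keep two tallies, and divide integrated positives by all integrated cells, since these represent the polarized sheet.
4. Inspect undosed inserts, earlier samples and apical washes before declaring an artifact. Support for that explanation is thin, and cells infected within the sheet can be pushed out later.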